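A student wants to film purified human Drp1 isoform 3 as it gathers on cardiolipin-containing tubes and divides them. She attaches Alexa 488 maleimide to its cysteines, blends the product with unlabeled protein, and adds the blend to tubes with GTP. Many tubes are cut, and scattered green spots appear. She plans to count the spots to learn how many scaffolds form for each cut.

Fluorescence reports only the labeled molecules, whereas cutting can come from any Drp1 in the chamber.

Question 1. Do the cuts show that her count will be reliable?

They do not. The unlabeled protein may be doing all the work in scaffolds she can barely see. An hour at room temperature with tenfold excess Alexa 488 maleimide leaves essentially no lipid-stimulated GTPase activity and can also prevent binding.

Question 2. What should she measure before counting?

Above all, she should examine the probe alone, with wild type in parallel. After checking solubility and aggregation, she incubates 1 µM protein with 1 mM GTP at 37 °C in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂. She runs this with and without 100 µM lipid as 100 nm liposomes (25:75 cardiolipin:DOPC), tracking phosphate with malachite green. Dividing the rate with lipid by the rate without gives the stimulation, and a result near one rules the probe out. Absolute rates also matter, because both can fall while their ratio holds. She then leaves the probe alone on tubes for ten minutes, washes, and looks for retained fluorescence.

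Question 3. What should she image if her probe fails?

She needs a replacement that passes those same tests. BODIPY-FL iodoacetamide can leave stimulation intact, although it may aggregate the protein and severing with it is undemonstrated. GFP weakens Drp1 at either end, and labs differ over which to use. With results this mixed, she, like you, should check each candidate directly.

One serviceable choice is 0.5 µM C-terminal monomeric EGFP fusion with 0.5 µM unlabeled Drp1, in the same buffer with 1 mM GTP at 25 °C, on 25 mol% cardiolipin tubes. Using the lipid channel, she compares the fraction cut with unlabeled Drp1 at matched radii and uses proportionally less probe if cutting drops. She first excludes unsuitable tubes, since adaptor-free fission needs about 20 mol% cardiolipin, weakens beyond a 200 nm radius, and stops beyond 250 nm.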